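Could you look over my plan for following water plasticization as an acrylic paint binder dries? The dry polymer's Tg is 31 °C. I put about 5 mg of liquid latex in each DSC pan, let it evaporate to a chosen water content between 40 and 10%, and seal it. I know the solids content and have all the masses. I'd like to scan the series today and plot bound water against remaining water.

Most people would cycle the sealed pans and measure straight away, and that is the right choice here. Prompt scanning causes trouble when water has just been added to an already dried film. Penetration is slow, so those specimens need about a week of immersion to avoid understating bound water. Your particles have been surrounded by water since they were made. Immersing them would also erase the drying states you want to examine.

1. Calculate dry mass from the initial latex mass and solids fraction. Subtract it from the sample mass at sealing to get total water.
2. Run a heat, cool, heat sequence from −60 to 60 °C at 5 °C/min, and use the subsequent cooling trace.
3. Integrate the free-water exotherm around −20 °C and any colder bound-water signal. Convert heats to masses with the crystallization enthalpy, stating your value.
4. Take free water away from total water, divide by dry polymer mass, and plot that against water content.

Go ahead today, and present the curve as describing a drying latex.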